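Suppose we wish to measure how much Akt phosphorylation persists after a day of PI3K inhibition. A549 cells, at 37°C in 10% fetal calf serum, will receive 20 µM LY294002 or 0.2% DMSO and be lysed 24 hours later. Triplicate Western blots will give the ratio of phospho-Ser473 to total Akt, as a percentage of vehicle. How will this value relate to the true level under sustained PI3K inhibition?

LY294002 is a reversible inhibitor that competes with ATP at the PI3K active site. While it is present, PIP3 production falls, less Akt is recruited to the membrane, and phosphatases remove the phosphate from Ser473. Dividing by total Akt corrects for loading and changes in Akt abundance.

We might wonder whether the drug lasts a full day, since its loss would let phosphorylation return and inflate our value. That is a real problem with wortmannin, whose reactive furan ring makes it short-lived in medium. LY294002 lacks that reactive group and is stable enough for day-long incubations. The starting concentration is also roughly ten times its IC50 against the isolated enzyme, and the medium holds a large reservoir relative to the cells, so depletion is unlikely to matter.

The measured percentage should therefore be a fair estimate of the true level under sustained inhibition by 20 µM LY294002, within ordinary blotting error. A value of 30%, for example, would mean that about 30% of control Ser473 phosphorylation is present despite continued drug exposure.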